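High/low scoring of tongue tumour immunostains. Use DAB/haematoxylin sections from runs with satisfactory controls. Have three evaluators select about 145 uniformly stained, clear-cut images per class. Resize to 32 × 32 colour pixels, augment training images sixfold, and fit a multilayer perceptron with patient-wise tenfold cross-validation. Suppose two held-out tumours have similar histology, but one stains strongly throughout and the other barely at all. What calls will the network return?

The network receives 3,072 numbers per image, representing red, green and blue intensities at each position. DAB makes tissue darker and browner, absorbing blue light particularly strongly, whereas a barely stained section shows mostly pale tissue and blue-purple haematoxylin. Shrinking an image to 32 × 32 pixels removes most cellular detail but preserves average colour. With uniformly stained, clear-cut examples, that colour difference extends across much of the image and is easily learned by a multilayer perceptron.

The main alternative is that the network learns morphology, since cell density, keratinisation or stromal content could correlate with the labels. To change these calls, such features would have to predict the training classes about as reliably as brownness and then outweigh a large colour difference. That is unlikely. Fine texture has been averaged away, coarse structures fall at different positions in each image, and a perceptron has no built-in ability to recognise a shape wherever it appears. The two tumours also have similar histology, leaving staining as their main difference.

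Other sources of colour, such as pigment, blood or heavy counterstain, could imitate or obscure DAB. However, they would need to affect much of the field, which is improbable in selected images from satisfactory runs. If the network had no sensitivity to stain at all, these two tumours would receive similar scores, and digitally removing the DAB component would leave a high call unchanged. Nothing in the design favours that outcome.

The network should therefore call the strongly stained tumour high and the barely stained tumour low. Patient-wise validation makes this a fair test on unseen tumours, although the resulting accuracy will apply to clear-cut images and will not establish performance on patchy or intermediate staining.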